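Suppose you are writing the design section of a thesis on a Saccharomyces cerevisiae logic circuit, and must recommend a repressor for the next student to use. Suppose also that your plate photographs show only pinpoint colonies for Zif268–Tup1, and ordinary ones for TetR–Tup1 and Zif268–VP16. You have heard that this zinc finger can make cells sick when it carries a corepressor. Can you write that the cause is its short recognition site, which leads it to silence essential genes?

No, that wording is too strong, and its two claims deserve different weight.

State the effect outright. In this yeast, Zif268 fused to Tup1 or the Sin3 C-terminus can severely impair growth at moderate expression, whereas the TetR versions give normal colonies. Zif268 can still be tolerated in a VP16 activator.

Present repression of genes needed for growth, at unintended binding sites, as the leading explanation. Colony photographs cannot show where a protein binds or which genes it turns down. Give site length less weight still. Recognizing nine bases rather than TetR's 19 could encourage stray binding, but the proteins might instead differ in another way that matters, such as abundance.

A suitable passage is: "Zif268–Tup1 severely impaired growth, most likely through off-target repression of genes needed for growth. Its short recognition site is one possible contributor."

Your recommendation can be firm. Tell the next student to use TetR–Tup1, add tet operators to the target promoter, and verify repression in single cells.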